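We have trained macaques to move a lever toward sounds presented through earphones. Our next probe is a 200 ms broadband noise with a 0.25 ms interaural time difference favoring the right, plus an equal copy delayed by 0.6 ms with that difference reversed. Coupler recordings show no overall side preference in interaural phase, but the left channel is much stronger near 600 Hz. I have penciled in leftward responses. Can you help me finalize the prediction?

Make rightward responses your working prediction. For delay D and interaural difference T, plot 2|cos(πf(D+T))| for the right ear and 2|cos(πf(D−T))| for the left across all frequencies f. The right ear has a notch near 590 Hz, but the left has one near 1,430 Hz. Such alternating level differences appear to exert little net pull, however striking one band looks.

Long-term phase also conceals a cue. Within cochlear bands, momentary timing tends to favor the lead as envelopes rise and the lag as they fall. A listener emphasizing rises would favor the lead throughout the overlap.

To model this, apply gammatone filters from 0.2 to 1.5 kHz and extract Hilbert envelopes and phases. Standardize each envelope's slope over the overlap to obtain z, and multiply the two ears' values of 1/(1+exp(−z)). Use these weights in a histogram of interaural phase divided by 2πf, pooling bands and about 100 noises.

The mechanism is unproven and this prediction comes from human hearing, so pilot it without rewarding either side preferentially. Include a 0.25 ms delay, where consistent level differences should pull responses left.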